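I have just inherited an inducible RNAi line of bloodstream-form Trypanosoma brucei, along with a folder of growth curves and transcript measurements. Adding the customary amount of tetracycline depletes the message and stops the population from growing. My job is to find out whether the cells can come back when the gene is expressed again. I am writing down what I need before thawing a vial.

My answer depends on RNAi actually ending when I wash. The customary 1 µg/ml could be several hundred times more than necessary, so even slight carryover might keep the cells induced. I would then blame the biology for something I had left in the flask.

My instinct is to stay with tetracycline, since it decays faster and holds the repressor less tightly. But I would need something like 2 ng/ml, where it reportedly varies more between runs. Doxycycline at roughly 300 pg/ml can give a complete arrest and still let cells recover, so I will begin there.

Most of my effort belongs in the titration. I need tetracycline-free serum, flasks at 0, 30, 100, 300, 1,000 and 3,000 pg/ml doxycycline, and a routinely induced reference. I will take the lowest concentration whose curve follows that reference on every occasion. Success at 300 alone would not tell me whether 100 was enough.

Then I will treat about 3×10^5 cells per ml for 12 hours, spin them down, wash with 20 ml of medium, and return them to inducer-free medium containing the selection drugs. Counts and target mRNA measurements will continue for a minimum of three days. I should not give up over a flat first day.

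If the flask regrows, how many cells were responsible? To find out, I must plate tenfold dilutions on the day of the wash, with washed, uninduced cells for comparison. Dividing −ln(empty-well fraction) by cells per well gives each cloning efficiency. Recovery might involve only a small minority.

Could the growers be escapers? I will give them 1 µg/ml tetracycline and look for the original arrest.

The starting numbers come from just one VSG line, doxycycline's reliability advantage is unquantified, and high-dose washout failure is only suspected. My own repeats and mRNA measurements will have to show that these conditions suit this clone.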